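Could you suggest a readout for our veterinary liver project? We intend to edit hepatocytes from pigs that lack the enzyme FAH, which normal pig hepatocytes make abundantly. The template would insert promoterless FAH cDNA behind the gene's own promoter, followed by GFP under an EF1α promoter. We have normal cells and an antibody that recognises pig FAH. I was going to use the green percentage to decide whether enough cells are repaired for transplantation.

Stain for FAH before making that decision. In human patient T cells edited at SH2D1A, independently driven GFP appears in about half the cells while the missing protein, SAP, is not restored. Pig hepatocytes may differ, but the same behaviour would have you transplanting unrepaired cells.

Give deficient cells the template with and without nuclease, beside normal and unedited controls. Some five days later, measure GFP and FAH by flow cytometry. Count green cells as repaired only if the two fractions agree, depend on nuclease and show normal FAH per cell.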